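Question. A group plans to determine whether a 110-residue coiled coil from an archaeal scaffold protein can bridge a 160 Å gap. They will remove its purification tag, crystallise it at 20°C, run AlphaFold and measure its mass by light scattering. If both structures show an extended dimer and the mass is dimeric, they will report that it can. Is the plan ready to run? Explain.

Model answer. The plan treats consensus as proof without asking whether the methods can be fooled together. Wherever they can, the favoured answer looks better supported than it is. Antibodies from different suppliers, for example, can all mark the wrong band on a blot, probably because they recognise overlapping regions.

Crystallisation and AlphaFold can similarly converge on an unrepresentative helix packing, probably because alternatives are nearly equal in energy. A dimeric mass would not contradict them. Whether this protein behaves so is unknown, but the group could report a bridge that reaches only halfway.

The plan therefore needs a test for chains folded back into a compact four-helix dimer. They should add size-exclusion-coupled small-angle X-ray scattering of the wild type, obtaining maximum length and cross-sectional radius from a single species. Values near 165 Å and 8–9 Å would support the rod, while roughly 80 Å and 10–14 Å would indicate hairpins. Until those are measured, they should report the solution architecture as untested.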